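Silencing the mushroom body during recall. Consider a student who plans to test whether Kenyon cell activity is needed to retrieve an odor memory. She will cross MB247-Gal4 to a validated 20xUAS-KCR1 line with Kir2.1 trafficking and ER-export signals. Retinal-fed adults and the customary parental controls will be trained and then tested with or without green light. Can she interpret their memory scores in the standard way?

The standard approach expresses an opsin strongly and attributes a light-dependent loss to silencing, which can overlook behavior that was impaired beforehand. That happens when 20xUAS Aion with these signals is expressed in larval A08n neurons, and such constructs are best started at 5xUAS.

This student, however, is using a validated 20xUAS KCR1 line. It leaves unlit memory intact and is the recommended starting point for that channel. She should run the experiment as designed, and read a light-dependent loss specific to the experimental flies as evidence that these cells support retrieval.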